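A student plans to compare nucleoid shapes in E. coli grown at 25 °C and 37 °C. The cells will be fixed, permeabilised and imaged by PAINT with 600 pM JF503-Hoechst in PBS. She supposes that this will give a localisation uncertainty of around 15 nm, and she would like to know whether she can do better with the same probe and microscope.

1. What should she change, and what can she expect?

She should replace PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusting to pH 8.0 after adding MEA. The probe gives more photons in this solution, lowering uncertainty by about a third. Her supposed 15 nm would become roughly 10 nm, while binding events would last about as long.

2. Would that improvement show that MEA brightens the dye?

It would not, because the pH, salt and buffer species also change and could account for all of it. A claim about MEA requires a control in MEA-free Tris at matching pH and salt. Getting better images simply requires following the whole recipe.

3. When should she avoid the thiol, and does that apply here?

She should avoid it when also imaging a photoactivatable protein such as PAmCherry, which reducing conditions can impair. Her experiment has no such protein, and the benefit is established for her probe and organism, so she should use Tris/MEA for both cultures.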